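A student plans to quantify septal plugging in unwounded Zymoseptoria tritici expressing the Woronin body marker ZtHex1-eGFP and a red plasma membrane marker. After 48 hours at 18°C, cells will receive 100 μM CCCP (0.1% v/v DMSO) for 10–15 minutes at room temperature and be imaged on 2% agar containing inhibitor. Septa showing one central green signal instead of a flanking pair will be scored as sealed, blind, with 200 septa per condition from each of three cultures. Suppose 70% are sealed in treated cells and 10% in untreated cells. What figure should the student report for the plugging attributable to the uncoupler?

Let's put the doses side by side. We have 0.1% DMSO, roughly 14 mM, and 100 μM CCCP. The solvent could in principle stress membranes, but it crosses them readily, adds only a small, transient osmotic load, and generally needs percent-level concentrations to disturb fungal cells. To explain our result, it would have to plug over half the septa within minutes. That is implausible, although a solvent-only sample is an easy confirmation. CCCP at this dose should collapse proton gradients within seconds to minutes, and keeping it in the agar prevents recovery during imaging.

Next we can ask whether mounting causes plugging through injury or oxygen depletion. Untreated cells undergo the same handling and score only 10%, so with similar times under the coverslip, that contribution is small and already in our baseline.

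We therefore subtract 10% from 70%, and the student should report an increase of about 60 percentage points in septa scored as sealed, giving both raw values and the variation among the three cultures. Equivalently, about two-thirds of otherwise open septa convert, since 60/90 is 67%. That figure describes the effect of CCCP on the fluorescence score, without separating ATP loss from the uncoupler's other effects.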